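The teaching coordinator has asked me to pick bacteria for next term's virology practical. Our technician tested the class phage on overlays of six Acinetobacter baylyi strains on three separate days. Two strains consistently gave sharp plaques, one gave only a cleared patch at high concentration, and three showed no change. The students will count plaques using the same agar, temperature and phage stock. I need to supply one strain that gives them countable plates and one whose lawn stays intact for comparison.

Do the four strains without plaques need more work? They would if I meant to claim that the phage cannot infect them. In the related A. baumannii, a blank lawn or a bare patch can conceal replication in broth, and settling that takes low-dose liquid passage followed by titration on a plaquing host.

That trouble arises when a result on agar is used to infer what happens elsewhere. My students will use the very same agar, temperature and stock as the technician, and all I have to predict is how their plates will look. The existing overlays measure exactly that. No broth result could alter my choice.

I will take whichever of the two plaquing strains is easier to count and work out dilutions giving about 30 to 300 plaques per plate. For comparison, I will take the unchanged strain with the most even lawn and label it "no plaques under these conditions". After one rehearsal with the class batch of medium, I can send both strains to the preparation room.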